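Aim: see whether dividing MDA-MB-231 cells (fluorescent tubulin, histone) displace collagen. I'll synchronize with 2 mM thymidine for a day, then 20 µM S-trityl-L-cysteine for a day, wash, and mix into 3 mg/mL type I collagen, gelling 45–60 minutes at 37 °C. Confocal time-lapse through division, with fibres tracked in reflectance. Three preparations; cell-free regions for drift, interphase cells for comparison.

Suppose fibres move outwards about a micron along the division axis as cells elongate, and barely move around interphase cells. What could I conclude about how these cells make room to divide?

I picture the cell leaving thymidine, reaching mitosis roughly ten hours later, and waiting, rounded, with a monopolar spindle. Could that wait spoil its division? Some cells will die, slip out of mitosis or missegregate chromosomes. But the inhibitor is reversible, and washing followed by gelation gives it time to leave. Tubulin and histone show me which cells build a bipolar spindle and divide normally. Lingering effects might alter the size of the displacement, but would hardly invent an outward push. Recovery takes roughly an hour or two, so I would start imaging promptly.

Could outward movement instead be the cell letting go of fibres it had pulled inwards? That would matter for a spread cell entering mitosis. Mine is already round when the collagen forms around it, with little opportunity to build traction. Movement also coincides with elongation and follows its axis, which neither drift nor gel settling explains.

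I would conclude that these cells make room at least partly by pushing the surrounding collagen outwards along the division axis, by about a micron. The experiment does not separate spindle elongation from furrow contraction as the source of that push, or exclude some accompanying matrix degradation.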